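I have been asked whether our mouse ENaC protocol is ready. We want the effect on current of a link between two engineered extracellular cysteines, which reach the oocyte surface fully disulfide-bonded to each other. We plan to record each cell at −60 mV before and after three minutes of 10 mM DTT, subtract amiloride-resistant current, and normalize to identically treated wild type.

Uneven expression is the usual worry, but each cell supplies its own baseline.

More interesting is that we assign a chemical's whole mutant-specific effect to one bond. That fails when the chemical also changes current through another reaction that the control cannot undergo. Peroxide, for instance, can inhibit through an unpaired engineered cysteine, beyond rescue by DTT, making a crosslink look stronger than it is.

But that requires an oxidant meeting a free thiol. Our cysteines start out paired, and we add no oxidant at any point. We only open an existing bond, and wild type covers DTT's action on the rest of the channel. I will run the protocol as written and report the normalized change in whole-cell current.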